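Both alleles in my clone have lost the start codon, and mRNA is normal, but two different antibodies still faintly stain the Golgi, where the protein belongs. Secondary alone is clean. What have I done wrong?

Probably nothing. Losing the start codon can let ribosomes begin at a downstream in-frame ATG, even a distant one, or a near-cognate codon, making a little shortened protein. Normal mRNA is expected with this edit, and two antibodies agreeing on the right location suggest the protein is real, so don't subtract it as background.

The quickest test is siRNA against the transcript in your clone, with parental cells alongside, stained after about 72 hours at identical settings.

- If the signal fades, you have residual protein. Look for a downstream start that preserves the Golgi targeting region and both epitopes, and run a western on a membrane-enriched sample for a smaller band, although a small shift may be invisible.
- If it persists while parental staining drops to the same level, suspect cross-reactivity with a paralogue or another Golgi protein, especially if the antibodies share an immunogen. Titrate them, or try an unrelated epitope.
- If only scattered cells stain, the clone is probably mixed and needs recloning.

The decisive control is a true null. Re-edit with two guides to delete the gene, then confirm by PCR across and within the deletion, and by qRT-PCR. Stain all three lines together and estimate the residual fraction from unsaturated mean intensities as (clone − null)/(parental − null). Targeted mass spectrometry can help, but finding no peptides, especially in a discovery run, doesn't prove absence. Keep the present clone, which may be a useful hypomorph, but don't read a weak phenotype in it as evidence that the gene is dispensable.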